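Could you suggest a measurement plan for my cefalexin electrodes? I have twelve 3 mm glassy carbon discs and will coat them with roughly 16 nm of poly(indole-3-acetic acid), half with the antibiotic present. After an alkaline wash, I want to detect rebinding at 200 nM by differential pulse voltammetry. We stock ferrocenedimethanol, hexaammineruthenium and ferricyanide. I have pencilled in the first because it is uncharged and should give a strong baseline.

Use 10 mM ferricyanide in phosphate buffer at pH 7.4, even though your anionic polymer suppresses its signal. Detection depends on the washed film still restricting the probe. All three may be blocked initially, but washing thins and opens the coating, so the other two can react too easily to register cefalexin.

Take readings when bare, polymerized, washed (I₀) and rebound (I). Look for substantial but incomplete recovery on washing. Then judge success by (I₀ − I)/I₀ and its excess over your template-free discs, because a strong baseline alone says nothing about sensitivity.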